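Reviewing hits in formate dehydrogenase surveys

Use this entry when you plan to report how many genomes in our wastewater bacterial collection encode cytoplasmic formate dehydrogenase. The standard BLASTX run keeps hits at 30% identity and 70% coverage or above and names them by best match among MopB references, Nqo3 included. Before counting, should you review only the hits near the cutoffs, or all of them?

1. Review all of them. Apparent Nqo3 subunits without the metal ligand can be named formate dehydrogenase despite our references, and good scores cannot guarantee that residue.
2. Translate each hit from DNA and align it with references, since annotations can cut selenoproteins short.
3. Require cysteine or selenocysteine at the ligand position, because the enzyme needs one. Accept in-frame UGA provisionally.
4. Record how many fail, since evidence is slight and neither the error rate nor this check's benefit is established.
5. Drop rare failures and count. If failures are common, inspect their neighboring genes before reporting.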